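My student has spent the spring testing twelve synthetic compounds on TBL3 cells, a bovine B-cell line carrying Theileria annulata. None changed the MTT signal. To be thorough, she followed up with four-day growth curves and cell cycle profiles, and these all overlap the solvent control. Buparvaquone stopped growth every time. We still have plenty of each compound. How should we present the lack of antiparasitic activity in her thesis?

MTT signals, growth curves and cell cycle profiles all arise from what the bovine cell is doing. Buparvaquone changes them because it both depletes the parasite and arrests or kills the host. Those effects can come apart, however. Another compound may remove a similar share of the parasite while the host divides normally for days. Perhaps the remaining parasite nuclei are enough to sustain growth, although that is unproven.

Her three assays therefore share one blind spot. At present she can write that host growth was unaffected and antiparasitic activity was not determined. To settle it, she should examine the parasite for all twelve compounds.

1. Treat cells at 10 µM for 48 hours, alongside solvent and 50 ng/mL buparvaquone.
2. Fix and stain with DAPI and a parasite nuclear marker such as H3K18me1, preferably adding a schizont surface antibody.
3. Count host cells, then count parasite nuclei in at least 50 cells per condition, in three experiments. Avoid percent infection, since a cell with a much smaller schizont is still infected.
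4. Compute 1 − (treated nuclei per cell / solvent nuclei per cell), and plot it against host count relative to solvent.
5. Set a hit threshold from control variation, such as three standard deviations from solvent. Parasite reduction alone decides the call, however well the cells grew.
6. Label hits with normal host numbers as host-sparing. If both counts fall, check toxicity in uninfected BL3 cells.
7. Retest hits at lower doses and in another infected line. Use DAPI or the surface stain to verify that the parasite itself has diminished.
8. Consider soft agar, because colony formation can fail while ordinary proliferation continues.

The evidence for host-sparing activity is narrow and comes from culture, so nobody can say how likely she is to find it. A hit would not establish cure or a parasite target, since it could work through a host process such as autophagy. If parasite counts stay level while buparvaquone lowers them, she can report no detectable activity at that dose and time.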